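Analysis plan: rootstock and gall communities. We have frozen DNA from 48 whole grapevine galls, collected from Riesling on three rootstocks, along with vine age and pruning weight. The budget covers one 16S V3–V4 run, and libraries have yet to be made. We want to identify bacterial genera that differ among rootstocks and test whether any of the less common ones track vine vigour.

These comparisons need bacterial depth, which standard primers would mostly lose to chloroplast. We will use a reverse primer whose 3′-terminal base mismatches chloroplast, which can nearly eliminate those reads without blockers. Because proofreading polymerases generally remove that mismatch, we will order a phosphorothioate bond between the last two bases from the outset, or use non-proofreading Taq.

Results vary among laboratories, so we will first sequence a few extracts with both standard and modified primers. Only after confirming suppression will we provisionally plan the genus comparisons around 30–90% bacterial reads, with the remainder mostly mitochondrial.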